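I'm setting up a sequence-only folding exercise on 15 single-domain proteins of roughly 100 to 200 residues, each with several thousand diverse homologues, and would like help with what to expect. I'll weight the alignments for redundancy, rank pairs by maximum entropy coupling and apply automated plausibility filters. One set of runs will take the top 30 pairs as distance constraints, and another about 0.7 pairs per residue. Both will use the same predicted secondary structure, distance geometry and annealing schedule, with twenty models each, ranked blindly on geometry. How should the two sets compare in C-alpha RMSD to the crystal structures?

I picture myself as a 150-residue chain entering distance geometry. I have no water or real hydrophobic collapse to guide me, only my covalent geometry, predicted helices and strands, and a list of tethers. With 30 tethers, I have one per five residues, and several probably repeat the same information about one strand pair. Whole segments can swing loose or pack on the wrong face without penalty. As annealing cools me, I freeze into one of many permitted arrangements. With about 105 tethers, most of my segments are held in several places, and far fewer folds fit.

What if some tethers are false? Precision falls down the ranking, so the longer list will contain more errors, and I feel a wrong tether just as strongly as a right one. To reverse the comparison, those errors would have to overwhelm the additional true contacts. With thousands of diverse homologues, redundancy weighting and filtering, I would expect most pairs at this depth to be correct or near misses. True contacts also pull consistently towards one fold, while errors tend to disagree. An occasional family with strong couplings across an oligomer interface could distort me, but that is unlikely across most of 15 proteins.

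Finally I am judged on geometry, where I could look tidy while having mirrored topology. That may spoil an individual pick, but sparse constraints leave more room for such mistakes, so it should not favour the 30-pair runs.

I therefore expect 0.7 pairs per residue, or 70 to 140 constraints, to give clearly lower C-alpha RMSD for most of the proteins. As rough estimates, top-ranked models should often reach 3 to 6 Å with the correct overall fold, against 7 to 12 Å or worse with 30 pairs. The gap should generally be widest for the longer chains, with perhaps a few ties or reversals among small proteins or those with poorly predicted secondary structure.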